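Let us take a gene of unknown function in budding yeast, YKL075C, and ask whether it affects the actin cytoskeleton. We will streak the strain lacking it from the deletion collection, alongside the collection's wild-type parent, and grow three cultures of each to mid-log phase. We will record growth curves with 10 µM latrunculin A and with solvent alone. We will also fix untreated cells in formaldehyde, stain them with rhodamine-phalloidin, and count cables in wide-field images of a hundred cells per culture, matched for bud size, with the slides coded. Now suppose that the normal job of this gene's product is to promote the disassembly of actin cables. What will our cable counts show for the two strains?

Let's start with the balance that sets cable abundance. Formins build cables, and disassembly factors remove them. If we take away a protein that promotes removal while assembly continues, cables should persist longer and accumulate. Cofilin and its partners remain, so we should expect a partial effect, but they would have to compensate almost completely to erase it.

Could our counting miss the change? Extra actin might go into longer or thicker cables, and wide-field imaging merges close neighbours. However, yeast mother cells have few enough prominent cables for us to count, and stabilisation should also lift faint ones above our detection threshold. Merging may shrink the difference, but is unlikely to hide it. Matching bud size takes care of cell-cycle differences.

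We might also worry that the collection strain carries a second mutation. It would have to oppose this particular phenotype strongly, and we have no reason to expect that, although complementation would secure the attribution.

So we should count more cables per cell in the deletion strain than in its parent, probably a moderate increase with overlapping distributions, and the cables may look longer or brighter. The counted cells never see latrunculin, so the drug does not affect this comparison.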